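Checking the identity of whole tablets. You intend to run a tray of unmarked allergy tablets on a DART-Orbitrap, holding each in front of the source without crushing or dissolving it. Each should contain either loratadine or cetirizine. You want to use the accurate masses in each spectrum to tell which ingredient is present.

What can go wrong. Even a sound tablet can crack when exposed directly. Its carryover can rival its own signal, so the next tablet may appear to contain both drugs.

Prevention. Enclose every tablet in a fresh paper cone, which stops visible contamination and heat damage. Halve a 7 cm disc of 80 g/m² filter paper by folding, then fold again. Push the tablet into the tip, clamp the opening and mount the tip on the gas axis.

Settings. Use positive mode, 3 L/min helium at 300 °C, a 350 V grid and a 3 cm gap from source to inlet. Expose for 30 seconds.

If neither drug appears. The cone reduces signal-to-noise for most ions by anything up to about two-thirds. Test that tablet with a more sensitive method.

Before continuing. Compare empty cones run before and after the tablet, and look over the tablet and interface. If you find scorching, deposits or lingering drug ions, clean up and start by trying lower heat or less sample. Otherwise, record the ingredient and proceed.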